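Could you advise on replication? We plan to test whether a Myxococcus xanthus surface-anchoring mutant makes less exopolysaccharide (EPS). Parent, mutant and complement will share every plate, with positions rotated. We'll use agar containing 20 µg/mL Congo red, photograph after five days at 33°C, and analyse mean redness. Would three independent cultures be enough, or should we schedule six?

Most people would worry about plate variation, but putting all the strains together handles that. My concern is that every replicate develops in the presence of your detection reagent. When something needed for observation acts on the subject, repetition just gives a more precise estimate of the altered state. Physiologists meet this with urethane, an anaesthetic that slows oscillations in degenerating mouse retinas by an unknown mechanism. Recording more mice under it cannot recover the proper frequency.

In your design, the shared exposure is the dye, and an anchoring defect may leave one strain less protected. Less growth means less stainable material, so six cultures could agree beautifully on an EPS deficit that doesn't exist.

Congo red at your concentration can inhibit envelope mutants with normal EPS. Your complement would regain resistance, so rescue cannot decide the matter. Start with three cultures, and spend the spare effort on two additions.

Plate tenfold dilutions on 1.5% agar with and without dye, since dense spots conceal losses. Divide CFU/mL with dye by CFU/mL without, then divide the parent's efficiency by the mutant's to get fold sensitivity.

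Alongside, run separate 0.5% agar plates with 50 µg/mL calcofluor white and with 20 µg/mL trypan blue. Confirm comparable growth and poor staining of an EPS-deficient control before interpreting colour.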